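A biochemist naturally assumes that giving every substrate the same tagged ubiquitin makes a comparison fair. Yet a histidine tag on this small protein can hinder its attachment to one substrate while sparing another, possibly through charge repulsion.

Similarly, an adenosine receptor with a bulky tag on its inner tail binds a blocking drug normally but needs far more activator to signal, probably because coupling is obstructed. A label can pass one test and fail another.

**Exercise**

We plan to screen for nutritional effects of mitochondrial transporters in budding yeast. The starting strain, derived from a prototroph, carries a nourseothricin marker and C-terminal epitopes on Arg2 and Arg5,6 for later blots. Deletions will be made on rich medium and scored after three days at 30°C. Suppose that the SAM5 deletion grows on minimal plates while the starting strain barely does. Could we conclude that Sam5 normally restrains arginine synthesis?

**Solution**

The reference strain has two altered members of one enzyme assembly. Attachments can disrupt contacts, and their cost depends on what else is present. Here the two genotypes correspond to the two substrates, since identical tags needn't affect them equally. Growth on rich medium, like the receptor's drug binding, never tests the vulnerable function. Relief of an artificial defect could thus be mistaken for natural regulation.

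The conclusion is unsupported. C-terminal tags on Arg2 and Arg5,6, each harmless alone, can jointly cause arginine auxotrophy, even though processing should leave the Arg2-binding kinase untagged. A weakened assembly is the probable cause. Losing SAM5 can relieve this defect while making tagged Arg7 with tagged Arg5,6 fail, so known partners cannot certify a pair.

Make untagged, single-tagged and double-tagged strains with and without SAM5. Spot washed tenfold dilutions on rich medium and on minimal medium with and without 1 mM arginine. Pursue a native role for Sam5 only if the difference persists without tags.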